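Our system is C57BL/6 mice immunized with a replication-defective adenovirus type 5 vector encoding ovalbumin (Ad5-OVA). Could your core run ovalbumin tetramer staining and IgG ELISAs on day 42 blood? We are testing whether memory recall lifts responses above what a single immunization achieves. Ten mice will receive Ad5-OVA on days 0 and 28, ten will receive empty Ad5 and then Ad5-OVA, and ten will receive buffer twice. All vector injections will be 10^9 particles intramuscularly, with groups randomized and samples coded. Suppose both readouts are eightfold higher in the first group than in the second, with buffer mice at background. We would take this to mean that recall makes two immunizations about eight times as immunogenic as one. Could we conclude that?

Tetramer staining and ELISA will tell us how many ovalbumin-specific CD8 T cells and how much antibody are in the blood on day 42. Your buffer mice establish background, and randomization and coding guard against bias, so an eightfold difference would be convincing. However, that ratio could reflect either a raised first group or a lowered second group.

Your second group sees ovalbumin once, but it sees Ad5 twice. Empty vector carries the same capsid, and 28 days is ample time to develop neutralizing antibodies and T cells against it. I would expect these to reduce transduction by the later Ad5-OVA, and since ovalbumin must be made by transduced cells, both readouts could fall well below those of a true single immunization. Results differ between studies, though: suppression is usual, but antibody responses have occasionally risen instead. The first group also has vector immunity on day 28, but that does not cancel the problem, because its first ovalbumin dose was unhindered. If one dose normally gave 80 units, the boost added nothing, and vector immunity cut the second group to 10, you would see your result without any recall.

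Timing matters too. The first group has had 42 days to respond and the second only 14. IgG can keep rising over that interval, and T cell responses to Ad5 vectors can persist, so you cannot assume that the first dose's contribution has faded.

You could therefore conclude that two Ad5-OVA doses outperform one given after empty vector, but not that recall gives an eightfold gain over a single immunization. Before we run the assays, I would add two concurrent groups. Give one Ad5-OVA on day 0 and buffer on day 28, to show what the second dose adds. Give the other buffer and then Ad5-OVA, to provide an unhindered primary response at the same 14-day interval as the boost.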